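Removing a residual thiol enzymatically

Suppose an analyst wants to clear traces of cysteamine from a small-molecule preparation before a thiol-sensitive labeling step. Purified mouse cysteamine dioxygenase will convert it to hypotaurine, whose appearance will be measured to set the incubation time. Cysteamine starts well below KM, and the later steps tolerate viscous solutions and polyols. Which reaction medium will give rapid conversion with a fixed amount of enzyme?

A thin aqueous buffer seems the natural choice, but it gives up most of the available activity. At low cysteamine concentrations, this enzyme works about seven times faster in 55% glycerol. The advantage at saturation is smaller, about 2.5-fold, so trace removal is an especially favorable application.

The amount matters. Catalytic efficiency barely moves at 5% glycerol, roughly doubles at 25% and increases about fivefold at 40%. Other thickeners cannot take its place, as sucrose, PEG-200 and bovine serum albumin are all inhibitory. Whether glycerol guides substrate binding at the iron or favors a receptive form of the protein, the same recipe applies.

Prepare 20 mM HEPES and 50 mM NaCl, pH 8, with 55% (v/v) final glycerol, including any supplied with the enzyme. Confirm the gain in the actual preparation by measuring initial hypotaurine formation in triplicate at zero, the customary level and 55%. Include blanks lacking enzyme and standards matched for glycerol. Then establish the incubation time at 25 °C in the 55% medium, and use that medium for every batch.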